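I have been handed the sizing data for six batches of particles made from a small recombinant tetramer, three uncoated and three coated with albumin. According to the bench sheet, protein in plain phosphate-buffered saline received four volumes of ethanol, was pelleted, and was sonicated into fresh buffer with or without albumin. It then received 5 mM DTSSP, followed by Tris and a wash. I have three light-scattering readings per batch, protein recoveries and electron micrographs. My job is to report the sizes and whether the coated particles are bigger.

My first question is whether the crosslinker could have driven growth during assembly. That can happen when DTSSP is present as ethanol crowds the protein, probably because it locks clusters together. Here the sheet puts DTSSP after pelleting and resuspension in every batch. It was absent while the particles formed, so that concern does not apply, and an ordinary comparison will do.

I will confirm that the readings share a buffer and temperature, then inspect the distributions for dust or second peaks. I will average the three readings within each batch, since they describe the same preparation. That leaves three independent values per group.

For each group I will report the mean hydrodynamic diameter, its standard deviation and the polydispersity. I will then calculate coated minus uncoated, with a Welch 95% confidence interval, which may be wide with so few batches. The micrographs will help show whether any increase reflects bigger individual particles or clumps, and I will list recovery alongside size. I see no reason to change the preparation.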